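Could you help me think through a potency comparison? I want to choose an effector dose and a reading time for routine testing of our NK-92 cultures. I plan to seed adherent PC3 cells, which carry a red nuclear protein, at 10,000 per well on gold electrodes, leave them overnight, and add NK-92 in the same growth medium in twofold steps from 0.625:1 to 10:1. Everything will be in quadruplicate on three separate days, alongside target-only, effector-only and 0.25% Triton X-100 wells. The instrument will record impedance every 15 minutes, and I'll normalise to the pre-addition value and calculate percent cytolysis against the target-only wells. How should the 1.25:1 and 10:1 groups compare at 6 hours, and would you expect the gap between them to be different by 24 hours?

At 10:1 there are eight times as many effectors as at 1.25:1, so most PC3 cells will be contacted soon after the NK-92 settle. At 1.25:1, fewer targets are engaged at once, and killing depends on effectors moving from one to the next. The high dose should therefore act quickly and approach the Triton limit, while the low dose accumulates kills gradually.

Impedance does reflect spreading and attachment as well as cell number. For that to mislead you here, many PC3 would have to let go and stay alive. Under NK attack, however, rounding and detachment are largely steps in dying, so the signal may run somewhat ahead of a count of red nuclei without changing the dose ranking. The medium is unchanged, and your controls cover target growth and the small effector signal.

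At 6 hours, expect 10:1 to be well ahead, as a rough estimate at 60–90% cytolysis against 10–30% for 1.25:1, depending on the condition of your cultures. By 24 hours, 10:1 should be near 100%, while 1.25:1 will have climbed substantially, perhaps to 40–70%. The gap should therefore narrow, because the high dose has run out of targets. For routine testing, choose a point giving about half-maximal killing, probably around 2.5:1 to 5:1 at 6 hours or 1.25:1 at 24 hours, since 10:1 at 24 hours would make weaker and stronger cultures look alike.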